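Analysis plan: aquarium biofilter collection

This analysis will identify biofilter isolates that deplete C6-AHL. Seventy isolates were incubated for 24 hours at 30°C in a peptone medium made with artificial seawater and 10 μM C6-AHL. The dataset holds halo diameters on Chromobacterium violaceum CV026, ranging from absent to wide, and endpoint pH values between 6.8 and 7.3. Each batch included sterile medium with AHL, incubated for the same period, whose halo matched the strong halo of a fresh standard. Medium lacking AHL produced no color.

The existing measurements will be analyzed directly. That decision rests on the sterile tubes. Some growth media, notably seawater versions of R2A and casamino acids, can suppress the purple response with no bacteria present, making an entire collection appear to degrade the signal. Cells grown in such media need to be pelleted and given AHL in phosphate-buffered saline. The peptone medium preserved a strong response through the whole incubation in every batch, so no transfer is needed.

Each diameter will be compared with the incubated sterile control from its own batch and classed as unchanged, reduced or absent. The last two classes will form the candidate list. No sample needs to be excluded for alkalinity, since all finished below pH 7.5.

Candidates will be retested in the same medium beside cells heated to 100°C for 15 minutes. Halo loss with heated cells will be flagged as possible adsorption or heat-stable activity. Depletion will be measured in ethyl acetate extracts by liquid chromatography with mass spectrometry and reported as percent loss, 100 × (1 − sample signal / incubated control signal).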